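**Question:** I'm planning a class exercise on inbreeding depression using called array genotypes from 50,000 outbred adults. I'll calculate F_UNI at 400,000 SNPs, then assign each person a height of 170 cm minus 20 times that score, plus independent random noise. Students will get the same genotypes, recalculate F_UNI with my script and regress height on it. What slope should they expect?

**Best answer:** Regressing on a marker score raises the possibility of dilution, which flattens a slope when some of the predictor's variation has no bearing on the outcome. With real traits, F_UNI can suffer this, probably because it tracks common SNPs while the causal recessives are rare. There you would use F_ROH, from homozygous runs over 1.5 Mb, and compare the two, since labs report mixed results.

Your heights, however, are generated from F_UNI itself. Even its chance fluctuations pass fully into the trait, so there is no predictor error. Have the students regress on F_UNI as planned, and expect −20 cm per unit, within sampling error.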